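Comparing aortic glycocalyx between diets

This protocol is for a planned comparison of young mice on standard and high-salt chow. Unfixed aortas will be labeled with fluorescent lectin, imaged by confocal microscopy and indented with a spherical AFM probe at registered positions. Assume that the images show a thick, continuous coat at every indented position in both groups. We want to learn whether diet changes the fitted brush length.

Every indentation lands on a coat that has been seen independently. That matters because pooled fits mislead when some curves come from depleted patches, which return short lengths and high deep moduli and make lost coverage look like thinning. No such sites enter these data, so ordinary averaging is appropriate.

1. Use the same probe size, load and speed for both diets, so that settings cannot account for a difference.

2. Fit each curve for deep modulus and brush length, rejecting only technical failures such as drifting baselines. A low length from a sound curve belongs in the result.

3. Look over the routine plot of log modulus against log length, which costs little and helps reveal failed fits.

4. Pool the curves within each mouse, since all of them describe covered surface.

5. Compare diets using one mean per mouse, because the animal is the independent unit. If one group has reliably shorter lengths, conclude that its coat is thinner at the measured sites.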